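Dear student,

Anyone studying sleep might think that a mouse given vehicle one day and ivermectin another is its own perfect control. The drug is supposed to quiet only neurons fitted with a special channel. At high doses, though, it promotes waking without that channel, and the neurons are wrongly held responsible.

Immunologists similarly trust a small abdominal injection of clodronate liposomes to kill only nearby macrophages. It travels on through the blood and destroys most of the liver's as well. In both fields, the intended target is credited with work done elsewhere.

I thought of them on reading your proposal.

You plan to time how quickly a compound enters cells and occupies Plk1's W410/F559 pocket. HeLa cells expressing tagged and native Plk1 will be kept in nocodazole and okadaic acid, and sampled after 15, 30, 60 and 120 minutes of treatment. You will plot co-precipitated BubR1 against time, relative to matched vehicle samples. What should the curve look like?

Each point will contain all that the compound has done by then, including effects beyond the binding site. Your bait stands where the targeted neurons and abdominal cells stood, while the work done elsewhere is loss of BubR1's priming by Cdk1. Your compound needn't stray to cause it, since inhibiting Plk1 itself probably lowers Cdk1 activity. The curve may therefore sink too far, and might keep sinking after occupancy levels off, which you would misread as slow entry.

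By two hours, BubR1 recovery can be down by a third to over half without competition, despite your additives. I don't know how early that starts, and other groups' results are mixed, so check across your series. Include F559D bait, once you have shown that it resists the compound and still binds phosphopeptide. A falling curve there marks indirect or off-target loss. Take your timing from phosphorylated, self-primed PBIP1/CENP-U per unit of bait, which should decline on wild type and stay flat on F559D, and use only time points at which its shifted band is intact in the input.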